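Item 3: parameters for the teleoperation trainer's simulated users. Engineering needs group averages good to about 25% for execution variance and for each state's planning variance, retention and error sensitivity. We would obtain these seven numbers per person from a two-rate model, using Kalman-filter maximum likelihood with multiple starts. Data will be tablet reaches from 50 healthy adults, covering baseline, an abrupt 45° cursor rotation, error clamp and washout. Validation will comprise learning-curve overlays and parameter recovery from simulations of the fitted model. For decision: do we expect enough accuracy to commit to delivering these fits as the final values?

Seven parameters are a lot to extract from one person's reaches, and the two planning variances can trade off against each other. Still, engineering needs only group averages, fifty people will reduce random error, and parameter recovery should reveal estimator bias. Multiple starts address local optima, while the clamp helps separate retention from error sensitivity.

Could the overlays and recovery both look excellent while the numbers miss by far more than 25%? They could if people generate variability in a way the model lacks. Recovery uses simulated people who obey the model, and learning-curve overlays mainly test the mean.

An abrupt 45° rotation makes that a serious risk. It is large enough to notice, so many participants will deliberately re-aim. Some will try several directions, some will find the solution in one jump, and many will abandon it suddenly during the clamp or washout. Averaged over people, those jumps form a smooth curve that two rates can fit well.

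Can one fixed planning variance then describe both early learning and settled reaching? I doubt it, but the design alone cannot tell me the direction or size of the resulting errors. Experimental evidence supplies a tentative answer, though its basis is narrow. Planning noise in the fast state can rise with that state's magnitude, and fits that omit this can assign too much variance to execution and far too little to fast planning. Both errors can exceed 25% with hardly any change in the mean curve. The data we already intend to collect can show whether that happens here.

We should not commit to the seven numbers as final. Keep the experiment, and fit a second model in which fast planning variance has an added term proportional to the squared fast state. Compare the models by AIC, and check which one's simulations match the residual variance and lag-one autocovariance in moving windows of roughly 20 trials, since a rise in both points to planning noise. Deliver the better-supported model, with its scaling coefficient if it has one.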